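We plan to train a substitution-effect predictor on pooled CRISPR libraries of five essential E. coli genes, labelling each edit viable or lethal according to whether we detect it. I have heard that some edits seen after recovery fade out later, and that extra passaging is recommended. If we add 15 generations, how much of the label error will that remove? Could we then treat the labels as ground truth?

I can't give you a percentage, because the later endpoint has not been shown to classify viability more accurately. It does stop you counting edits that vanish during those generations as tolerated, but some of them may be viable slow growers. Expect a few percent to persist while impaired or still disappearing.

Passaging remains your best bet. Losses differ among libraries, so recovery labels could teach your model gene differences that change with further growth. Dropout largely levels off by 15 generations for fabZ, lpxC and murA in SX43 in rich medium, and you should check that for your genes.

Sequence at recovery, expand overnight, and passage all five libraries in triplicate with large transfers. Sample at 0, 5, 10 and 15 generations, match reads per variant, and follow synonymous and known lethal controls. Try growing longer if the lethal ones are still declining.

Mark late dropouts and declining survivors separately in the dataset. Train on detection at the shared endpoint, and describe the model as predicting persistence through 15 generations of pooled growth.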